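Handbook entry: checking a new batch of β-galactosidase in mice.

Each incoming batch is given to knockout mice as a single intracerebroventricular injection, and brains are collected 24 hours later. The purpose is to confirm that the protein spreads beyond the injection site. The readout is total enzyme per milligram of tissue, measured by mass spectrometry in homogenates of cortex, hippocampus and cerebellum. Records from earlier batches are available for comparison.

Dismissing these samples as premature would throw away a valid measurement. A one-day collection misleads when activity staining is used to show entry into neurons after a single dose, because the stain is then mostly around vessels and neurons need about 48 hours. This check measures total protein in homogenates. Enzyme counts whether or not it has entered neurons, and bulk spread is detectable within a day, so the usual schedule stands.

1. Collect at 24 hours, because matching the earlier batches keeps the comparison fair.

2. Dissect the same regions each time, using clean tools for each, so that carryover does not mimic spread.

3. Weigh and freeze the pieces promptly, because the result depends on tissue mass and good preservation.

4. Process untreated knockout tissue alongside them to establish the assay background.

5. Compare each region with the batch records and report the result as regional distribution, since that is what a homogenate measures.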